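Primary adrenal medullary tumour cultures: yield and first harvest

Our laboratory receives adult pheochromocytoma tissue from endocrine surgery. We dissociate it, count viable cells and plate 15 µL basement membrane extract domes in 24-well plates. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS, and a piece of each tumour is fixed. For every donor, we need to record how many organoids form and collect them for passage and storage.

Treat the whole well as the culture. Organoids can emerge outside the dome from about day 14, while cells inside form a web around week three and contract into a dense cluster around week four. Working only on the dome risks missing the organoids and storing that cluster instead.

1. Scan from wall to wall at 4× at plating and weekly, including the floor and the dome's depth. Record the original dome outline so that you can assign locations, and examine structures at 10× or 20×.
2. Before each feed, check whether outside organoids are attached or loose. Pipette gently by hand from a clear spot and inspect the removed medium, because it may carry organoids.
3. Count outside organoids, inside organoid-like structures and dense clusters separately. Use one size threshold so that donors are comparable, and exclude aggregates already present at plating.
4. Divide the organoid count by the viable cells plated, stating location and culture day. Omit dense clusters, since their role is unknown despite their similar markers.
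5. Keep slow cultures beyond six weeks, because first passage can take five to nine.
6. At harvest, save the medium and rinse organoids off the surrounding floor before dissolving the dome, so that they are not discarded. Give dense clusters their own labelled tube.
7. Rescan the emptied well and compare recovery with the final count to reveal losses.
8. Compare an aliquot with the original tissue for synaptophysin, chromogranin A, SOX10 and nestin, because counts cannot establish identity. Expect weaker chromaffin markers and declining metanephrine secretion.

The evidence is thin and comes from tumours without known germline variants. The handling steps are precautions, and the loss from dome-only work is unmeasured. Other genotypes, media or formats may differ, so narrow the imaging area only when your scans support it. Recovery after freezing is unproven, so thaw a trial vial before relying on stocks.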